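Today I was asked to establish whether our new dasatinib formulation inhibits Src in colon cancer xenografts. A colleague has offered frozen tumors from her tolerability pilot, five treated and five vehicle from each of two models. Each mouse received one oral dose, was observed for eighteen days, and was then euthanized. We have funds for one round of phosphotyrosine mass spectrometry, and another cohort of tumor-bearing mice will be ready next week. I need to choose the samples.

Phosphotyrosine signals arise from the balance of kinase and phosphatase activity at the moment tissue is frozen. When a reversible inhibitor clears, that balance ordinarily recovers quickly. Weeks of repeated dasatinib can be an exception, leaving Src family kinases, their substrates and other targets less phosphorylated for one to three weeks. After such a course, I would start with the freezer.

These mice were dosed once, though. There was no chronic exposure, and eighteen days is a very long time for a drug with a plasma half-life of hours. A normal profile would be expected whether or not the formulation worked. I'll do a conventional acute experiment with next week's cohort.

First, I'll randomize about five mice per arm in each model to drug or matching vehicle, balancing tumor sizes. I'll collect around two hours after dosing, record exact times, and freeze each tumor immediately, because ischemia changes phosphorylation. Plasma and a piece of tumor will go for drug measurement.

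Next, I'll digest the proteins, apply isobaric labels and pool treated and control samples from the same model. Enrichment will use phosphotyrosine antibodies followed by metal affinity. I'll correct loading from channel medians in the antibody supernatant, so that broad inhibition survives normalization.

Then I'll express each site as log2 of its treated intensity divided by that model's mean vehicle intensity. I'll test across the models, apply Benjamini–Hochberg correction and confirm the direction in both.

Finally, I'll run kinase enrichment on the decreased phosphoproteins and inspect Src family sites alongside substrates such as protein kinase C delta. Lower DDR1 and ephrin receptor phosphorylation would support a dasatinib effect, and total protein measurements will show whether abundance contributed. If nothing falls, the drug concentrations will help me decide whether delivery failed. I'll thank my colleague and leave her tumors where they are.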